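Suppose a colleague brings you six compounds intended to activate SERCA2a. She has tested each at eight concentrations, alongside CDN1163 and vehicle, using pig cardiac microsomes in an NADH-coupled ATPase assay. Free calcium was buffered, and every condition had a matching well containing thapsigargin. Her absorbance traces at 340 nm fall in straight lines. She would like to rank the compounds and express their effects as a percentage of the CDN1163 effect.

Can she use CDN1163 as her yardstick? Recall where that causes trouble. In intact HL-1 cells given caffeine, the cytosolic signal depends both on how much calcium leaves the store and on how quickly the cell expels it. CDN1163 can greatly slow that removal, possibly through the sodium-calcium exchanger, so its response may overstate store loading.

Now look at what she measured. These are microsomes, and the signal reports ATP hydrolysis at a fixed calcium concentration. There is no cytosolic transient whose clearance could distort the answer. She can go ahead as planned.

Take the slope of each trace and subtract the slope of its thapsigargin partner. The size of that difference gives the SERCA-dependent rate. Then calculate 100 × (compound rate − vehicle rate) / (CDN1163 rate − vehicle rate), using one stated CDN1163 concentration that gives clear activation. Plot the result against concentration, fit the curves that reach a plateau, and compare their maxima and EC₅₀ values. That gives her the ranking she wanted, for activation of the enzyme in this preparation.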